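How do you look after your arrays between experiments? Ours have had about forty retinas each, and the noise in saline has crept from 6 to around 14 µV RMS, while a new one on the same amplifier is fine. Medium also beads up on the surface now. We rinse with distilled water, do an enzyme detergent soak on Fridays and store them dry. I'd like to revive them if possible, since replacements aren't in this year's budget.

They're probably recoverable. My best bet is tissue residue raising electrode impedance, with dry storage making the surface hydrophobic so that the electrodes wet poorly. Worn electrodes or insulation are next likeliest after forty retinas.

Try your worst array first, measuring noise and, if possible, impedance at 1 kHz before and after. Wipe the outer contact pads with alcohol and try a fresh Ag/AgCl bath reference, since a tired built-in reference makes every channel noisy together. Then soak overnight in fresh 1% Tergazyme, rinse thoroughly, and leave it in distilled water for a day. Never wipe the electrode field or sonicate it.

If medium still beads, borrow a plasma cleaner and give the dry array 30 to 60 seconds of low-power air plasma, then wet it immediately. Check the manufacturer's guidance first, particularly for CMOS chips or polymer-coated electrodes, which plasma can damage. Without plasma, a few hours under serum-containing medium improves wetting, though it won't remove residue.

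Retest after half an hour in saline. If impedance falls and noise returns to about 6 to 8 µV, treat the rest. Impedance that stays high on a clean, wettable array suggests degraded electrodes, while unusually low impedance, crosstalk or visible peeling suggests failed insulation. Worn electrodes can often be replated cheaply with platinum black or PEDOT, but failed insulation means retirement. Arrays stuck at 14 µV will still do for practice or large spikes, though you'll lose small units, so don't let them cluster in one experimental group.

For routine care, I'd rinse as soon as the retina comes off and do a one to two hour enzyme soak that same day, because Monday's residue has dried on by Friday. Rinse well and store standard glass arrays in sterile distilled water, dark and at 4 °C, changing it weekly. Start the new array on this routine now, and log each array's noise so you catch any drift early.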